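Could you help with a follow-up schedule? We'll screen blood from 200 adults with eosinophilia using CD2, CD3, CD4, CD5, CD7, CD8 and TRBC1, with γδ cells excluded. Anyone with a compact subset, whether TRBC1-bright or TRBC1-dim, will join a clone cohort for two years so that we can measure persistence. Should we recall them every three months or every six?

The interval depends on who gets in, and your entry rule accepts a faint result for one of two mutually exclusive forms as proof that only one is present. Without measuring its partner, you can't tell that from a mixture staining misleadingly. Repeating the measurement just repeats the ambiguity.

With TRBC1 alone, false dim subsets are common, and they turn up in benign blood as well. Your cohort would be padded with people who have no demonstrated clone. Since the cause is unknown, I can't predict whether their subsets would recur. If so, you'd record persistent clones, and if not, spontaneous regressions.

Schedule confirmation before any recalls. A TRBC1-dim subset should stay indeterminate, without even the label "clone of uncertain significance", until restriction is shown. At baseline, stain TRBC1 and TRBC2 together, gate on your other markers, and acquire at least 200 events in that gate; if surface CD3 or TRBC is dim or absent, as it often is on clones that drive eosinophilia, repeat with cytoplasmic staining and send any population lacking both isoforms for rearrangement testing. Enrol those whose TRBC2:TRBC1 ratio is under 0.18 or over 5.7, with limits verified locally, or whose clone is shown by an independent assay. Budget visits from that confirmed number. Six-monthly is a reasonable start, using the dual stain every time.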